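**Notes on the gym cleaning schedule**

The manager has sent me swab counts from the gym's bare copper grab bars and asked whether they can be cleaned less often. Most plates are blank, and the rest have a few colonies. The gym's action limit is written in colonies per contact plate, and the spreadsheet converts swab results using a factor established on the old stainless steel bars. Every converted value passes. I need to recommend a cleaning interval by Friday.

My recommendation hinges on that conversion, and I cannot trust it. Steel gives similar counts either way, but copper can give 100–1,000 times more by contact. Cells hurt by copper seem to recover on gel yet die when swabbed and eluted. A blank swab could therefore come from a bar that fails the limit.

Since the limit is defined by contact plates, I will use those to set the interval. I will sample fresh patches at increasing times after cleaning, including busy periods, and choose the longest interval that reliably passes.

To see whether the old records are usable, I will also take both kinds of sample from separate, equal areas of copper and steel, matching timing, medium and incubation and plating all the swab liquid. For each metal, G = mean log10(contact count) − mean log10(swab count). A much larger G on copper rules out the spreadsheet factor, and blank swabs make G a lower bound.

The big gaps come from laboratory strains, and freshly touched bars may show less. Until I have measured ours, the schedule stays as it is.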